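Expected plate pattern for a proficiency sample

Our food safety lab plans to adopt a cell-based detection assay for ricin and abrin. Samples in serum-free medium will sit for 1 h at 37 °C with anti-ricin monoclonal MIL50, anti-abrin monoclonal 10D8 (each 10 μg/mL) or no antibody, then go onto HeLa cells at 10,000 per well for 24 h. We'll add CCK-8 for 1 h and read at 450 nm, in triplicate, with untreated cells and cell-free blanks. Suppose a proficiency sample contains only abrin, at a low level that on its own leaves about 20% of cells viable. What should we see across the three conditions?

Because ricin and abrin share a fold and mechanism, I would first consider whether MIL50 could also rescue cells from abrin. Their sequences differ considerably, though, and a monoclonal recognises one particular surface patch. To confuse the identification, MIL50 would have to bind abrin tightly enough to neutralise most of it, which is unlikely. Your reference controls for each toxin will confirm this during validation.

The handling could have smaller effects. In serum-free medium, some dilute protein may stick to the tube during the hour's incubation, and either antibody could act as a carrier. That might leave the MIL50 wells slightly less viable than the no-antibody wells, but it would not resemble rescue. A day without serum can also lower HeLa metabolism and hence the CCK-8 signal, but this cancels when untreated cells receive the same medium. Antibody at 10 μg/mL should neither harm the cells nor appreciably reduce the dye.

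After subtracting cell-free blanks and setting untreated cells to 100%, you should see about 20% viability with no antibody, about the same with MIL50, and strong rescue with 10D8, roughly 80–100%, since the antibody is in large excess over a low level of abrin. The 10D8 wells will turn orange like the untreated cells, while the other two conditions stay pale. That pattern identifies active abrin, with no evidence of active ricin.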